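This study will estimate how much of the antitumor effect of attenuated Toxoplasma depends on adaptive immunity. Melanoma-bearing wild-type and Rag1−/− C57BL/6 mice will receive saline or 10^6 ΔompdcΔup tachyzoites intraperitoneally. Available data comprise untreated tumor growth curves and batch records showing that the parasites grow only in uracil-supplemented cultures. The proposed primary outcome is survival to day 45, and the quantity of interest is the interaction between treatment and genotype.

The interaction will be interpreted only after parasite growth has been assessed, because deaths caused by treatment would resemble failed tumor control. The batch records argue against reversion but cannot exclude multiplication on trace uracil. In Rag1−/− mice, this dose can be expected to grow about tenfold and kill in two to three weeks.

**Strain selection.** The batch will be titrated beside cps1-1, which this host reportedly survives. Freshly released tachyzoites will be filtered, washed twice and applied to fibroblasts at a multiplicity of 0.1 for one hour in uracil-free medium. After rinsing, duplicate cultures will receive zero uracil or a doubling series from 0.25 to 512 µM. Parasites will be counted in 50 random vacuoles per culture at 32 hours, in three independent experiments.

Plots of mean parasites per vacuole against concentration will give the onset, defined as the lowest concentration exceeding the zero control, and the plateau. The series will be extended if necessary. Anticipated onsets are near 1 µM for ΔompdcΔup and 30 µM for cps1-1. An onset in the low micromolar range, or far below the reference, will lead us to substitute cps1-1.

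**Host verification.** No cutoff is validated, and rescue by tissue uracil remains an inference. Both genotypes will therefore receive the intended dose in a pilot lasting at least four weeks, with humane endpoints. Extracellular parasites and infected cells will be counted through day 12, and net doublings will be calculated as log2(recovered/inoculated). Recovered parasites will be cultured with and without uracil. Expansion with continued dependence will be classified as rescue, and growth without uracil as reversion. Serum IFN-γ, IL-12 and IL-10 will be measured because a low burden does not exclude fatal inflammation.

**Primary analysis.** The day 45 comparison will proceed only with a strain and dose that both genotypes tolerate without parasite expansion.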